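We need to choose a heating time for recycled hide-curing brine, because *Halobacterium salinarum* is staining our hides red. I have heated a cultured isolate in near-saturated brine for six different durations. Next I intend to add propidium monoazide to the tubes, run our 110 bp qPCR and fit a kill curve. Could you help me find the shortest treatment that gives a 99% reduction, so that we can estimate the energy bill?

Fix the measurement before fitting, because dead-cell signal would create a false plateau and make you overheat. Salt, and apparently the S-layer, hampers the dye, while diluting with water bursts survivors.

Transfer the cells into protective 15% sucrose with 2 M NaCl and 25 mM KCl, and spheroplast them for 10 minutes in 5 mM EDTA before staining. Also switch to about 580 bp, since strong suppression requires both changes. Require dye-induced shifts near zero for live controls and at least 10 cycles for killed ones. Then cost the earliest time exceeding the live shift by 6.6 cycles. Confirm it by plating, as heated survivors may tolerate spheroplasting poorly.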